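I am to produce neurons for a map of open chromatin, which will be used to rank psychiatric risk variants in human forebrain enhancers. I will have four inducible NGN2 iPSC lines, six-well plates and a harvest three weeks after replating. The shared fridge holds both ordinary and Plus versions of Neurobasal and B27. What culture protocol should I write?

The map depends on the cells' regional identity, and I have to choose their food at an age when that identity is still forming. Developing cells cannot distinguish a molecule added to keep them healthy from one added to tell them where they are. So I should count the early medium as part of the differentiation.

The susceptible stage here is just after induction. Going directly into Neurobasal Plus/B27 Plus raises posterior genes such as HOXA1 and depresses TBR1, even in cells patterned as forebrain. Retinoids are a plausible explanation, but not an established one. I would still harvest neurons and could get excellent libraries, yet might discard variants because their enhancers were closed in cells of the wrong region.

Avoiding that medium won't create forebrain identity by itself, so I need to pattern too. Adding SMAD and WNT inhibitors alongside doxycycline gains little. I'll therefore begin with six days of 500 nM LDN193189 and 1 µM each of PD0325901 and IWP2, confirm PAX6 and FOXG1, and only then induce for two days.

I'll order B27 without vitamin A and use it in ordinary Neurobasal for the first seven days after replating. Plus can start after that. Before committing to libraries, I'll check spare wells at two weeks for low HOXA1 and about 80% FOXG1 and TBR1 staining.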